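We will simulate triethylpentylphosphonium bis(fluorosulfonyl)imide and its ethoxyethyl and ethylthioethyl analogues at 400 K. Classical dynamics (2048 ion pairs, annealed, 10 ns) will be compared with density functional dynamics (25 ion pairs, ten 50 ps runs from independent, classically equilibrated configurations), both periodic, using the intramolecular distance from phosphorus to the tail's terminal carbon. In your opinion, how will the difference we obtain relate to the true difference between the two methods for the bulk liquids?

The difference you obtain should be a reasonable estimate of the true difference between the methods in bulk, for your chosen functional and force field.

The unequal box sizes might seem to confound the comparison, but the scales argue against it. At roughly 500 cubic ångströms per ion pair, 25 pairs fill a box about 23 Å across, while a fully extended tail reaches only about 7 Å from phosphorus. A tail cannot touch its own periodic image, and it has a full shell of neighbouring ions. Its conformation depends mainly on torsional energies and those immediate contacts. The small box restricts long-range organisation, but tails this short form only weak domains, so that should barely affect their folding.

Sampling is also reasonable. Ten independent runs follow 250 tails per liquid, and at 400 K these torsions typically flip within roughly tens of picoseconds. Discard the early part of each run as relaxation from the classical start, and take uncertainties from the spread between runs. A clear shift between folded and extended populations can then be attributed to the methods.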